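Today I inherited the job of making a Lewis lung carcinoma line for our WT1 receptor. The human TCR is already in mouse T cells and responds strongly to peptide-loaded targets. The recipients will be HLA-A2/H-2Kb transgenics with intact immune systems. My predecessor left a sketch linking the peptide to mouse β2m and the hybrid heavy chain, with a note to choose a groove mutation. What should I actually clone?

My instinct is to choose between Y84A and the disulfide trap, but with mouse β2m in this hybrid, either could leave me with no T-cell response at all. I'll keep the linked layout, switch to human β2m and its leader, preserve tyrosine 84, omit the linker cysteine and add H74L. That package has the best support, though the support is narrow and I can't say which part does the work. Before booking mice, I need to see our T cells kill this line while sparing a twin that displays an unrelated peptide.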